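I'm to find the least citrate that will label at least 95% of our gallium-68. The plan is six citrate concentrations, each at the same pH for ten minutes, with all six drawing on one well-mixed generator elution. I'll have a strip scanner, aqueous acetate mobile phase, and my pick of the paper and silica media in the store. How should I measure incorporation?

The obvious worry is that metal contaminants vary between elutions, but sharing one elution removes that from the comparison. What concerns me is that I'll deliberately leave starting material unreacted, then recognise product by mobility alone. Anything with matching mobility gets absorbed into the answer. I remember that certain divalent lanthanide complexes are mistaken for oxidized ones because their main X-ray absorption peaks nearly coincide. A chemical difference doesn't guarantee a separate peak.

My risky pair is free gallium and gallium citrate on Whatman paper. In aqueous acetate, some free gallium can run with citrate at Rf 0.95 while the rest stays near 0.2. My poorest reactions would gain the most false product, and I might choose too little citrate.

So I'll take iTLC-SG silica strips, with 0.1 M each of sodium acetate and acetic acid, expecting free gallium at Rf 0.1 and citrate at 0.9. Other groups' findings are inconsistent, so eluate goes on first and must leave the product zone blank. Incorporation will be the share of corrected counts above Rf 0.5. Each mixture also gets an iTLC-SG strip in acid-citrate-dextrose, whose origin will show how much is colloid.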